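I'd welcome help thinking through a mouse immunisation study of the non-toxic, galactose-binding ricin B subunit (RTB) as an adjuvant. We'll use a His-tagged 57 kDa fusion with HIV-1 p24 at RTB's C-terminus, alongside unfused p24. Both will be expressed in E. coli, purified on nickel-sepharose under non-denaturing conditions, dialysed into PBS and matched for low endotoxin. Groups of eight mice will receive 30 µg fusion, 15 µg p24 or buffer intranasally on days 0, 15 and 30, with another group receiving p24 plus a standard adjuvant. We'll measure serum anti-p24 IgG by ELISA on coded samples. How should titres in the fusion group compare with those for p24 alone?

Start with the antigen dose. Thirty micrograms of a 57 kDa fusion is about 0.53 nmol, while 15 µg of p24 is about 0.6 nmol. The groups receive nearly equal amounts of p24, with the small difference favouring the control. With endotoxin matched too, the comparison mainly tests what attaching RTB does.

The main risk is that the fusion lacks lectin activity, either because p24 obstructs binding or because RTB misfolds. RTB has two galactose-binding sites in separate domains and generally tolerates fusion partners, so one terminal attachment is unlikely to block both. Partial misfolding is more credible, since RTB contains disulfides and E. coli folds it imperfectly. Recovering soluble protein under native conditions is encouraging, though it does not prove activity. However, your dose in roughly 20 µl is about 25 µM. Even if only a tenth were active, that would leave a few micromolar, or about 3 × 10^13 molecules, which should be ample for attachment to multivalent cell-surface glycans. Inactivation would have to be nearly complete to remove the advantage. Lactose-inhibitable binding to asialofetuin would confirm activity in your batch.

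The other concern is that mucus could trap and clear the fusion before uptake. Nasal clearance takes roughly tens of minutes, whereas lectin binding at these concentrations should take seconds to minutes. Some fusion will be lost on mucins, but free p24 faces the same clearance with no comparable means of attaching to the epithelium. Soluble p24 is a weak nasal immunogen, so there should be plenty of room for improvement.

I expect higher serum anti-p24 IgG titres in the fusion group than with p24 alone, most clearly after the second and third doses. Severalfold to tenfold or more is a rough expectation, although the fusion need not match the standard adjuvant. Buffer controls should remain at background.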